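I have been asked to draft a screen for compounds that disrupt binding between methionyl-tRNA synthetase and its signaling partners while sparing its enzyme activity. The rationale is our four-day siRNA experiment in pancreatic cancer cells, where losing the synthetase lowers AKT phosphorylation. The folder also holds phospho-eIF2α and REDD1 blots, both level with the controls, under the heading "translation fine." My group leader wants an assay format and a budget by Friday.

This screen only makes sense if AKT responds to something other than a shortage of new protein, and nothing in the folder establishes that. Days without a synthetase can remove roughly two-thirds of synthesis while both markers look normal. Phospho-eIF2α covers one route to inhibition, and REDD1 abundance depends on degradation as well as production. The evidence for this failure is narrow, so I need our own number.

My first budget item is therefore a two-hour [³⁵S]methionine/cysteine pulse on day four, in complete medium. I will count acid-precipitable label per cell and calculate (knockdown − background)/(non-targeting − background). Background wells get 100 µM cycloheximide 30 minutes beforehand.

If synthesis is down, I will bracket the deficit with cycloheximide doses for all four days, renewing drug and medium daily, and repeat with lactimidomycin. I will compare phospho-AKT, total AKT and their ratio.

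Should the inhibitors mimic the knockdown, reduced translation could explain our result, and I would hold the screen. Otherwise the case improves, though selective loss of an AKT regulator remains possible. Friday's proposal will make the library purchase conditional on this work.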